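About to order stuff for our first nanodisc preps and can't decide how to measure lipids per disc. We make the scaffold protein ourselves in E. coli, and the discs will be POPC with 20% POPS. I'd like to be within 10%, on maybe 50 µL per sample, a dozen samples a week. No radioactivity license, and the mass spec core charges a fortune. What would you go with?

I'd go with a total phosphorus assay for lipid and A280 for scaffold. POPC and POPS each carry one phosphorus, so lipids per disc is twice the molar ratio of phosphate to scaffold. At 5 µM discs with roughly 125 lipids each, 15 µL holds about 9 nmol, so 50 µL covers triplicates in a scaled-down assay.

Order sulfuric acid, phosphate-free 30% hydrogen peroxide, ammonium molybdate, ascorbic acid, a certified phosphate standard and disposable borosilicate tubes. Digest in acid at about 200 °C in a hood, clear with peroxide and heat until it is gone, then develop the color and read at 820 nm against 0 to 20 nmol standards. Include a known POPC sample to check recovery.

Keep phosphate out of your buffers, including the final scaffold dialysis, and assay the gel filtration peak. Protein concentration will probably limit your accuracy, so use the extinction coefficient for your exact construct, correct for scattering and check A260/A280 for nucleic acid. Run a scaffold-only phosphorus blank too, since it can carry E. coli lipid.

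If hot acid isn't an option, an enzymatic choline phospholipid kit works after detergent solubilization. Divide by 0.8, accepting that this assumes the discs keep your input composition.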